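Measuring KIM-1 in a kidney chip's outflow is meant to reveal whether a compound injures the cells. I read that they can die with the marker flat. It has to be produced and shed, and certain compounds possibly interfere with the shedding.

Immunologists have a similar problem when they pick tumour-reactive T cells by proliferation. Some effective killers never measurably divide, perhaps for lack of a further stimulus from the tumour. In both, silence may mean only that an accessory step failed.

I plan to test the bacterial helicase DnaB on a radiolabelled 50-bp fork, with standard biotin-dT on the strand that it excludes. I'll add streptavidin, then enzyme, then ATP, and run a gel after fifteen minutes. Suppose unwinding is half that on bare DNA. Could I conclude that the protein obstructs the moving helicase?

My product also needs an accessory step, whose failure would look like inactivity. Bypass is my cell death, and loading is my shedding or division. With the eukaryotic helicase CMG, pre-bound protein can halve unwinding, apparently by hindering loading. For DnaB that's only a suspicion, but I could be underestimating bypass, so no.

Unlike those readouts, mine might be rescued simply by rearranging it. I'll establish conditions that load DnaB without unwinding, add the roadblock afterwards, and then add ATP with free biotin. Roadblock-first and bare reactions will run alongside, and inhibition only with roadblock-first would implicate loading. I'll also use traptavidin, as streptavidin escapes this linkage in duplex, and test duplex retention without enzyme.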